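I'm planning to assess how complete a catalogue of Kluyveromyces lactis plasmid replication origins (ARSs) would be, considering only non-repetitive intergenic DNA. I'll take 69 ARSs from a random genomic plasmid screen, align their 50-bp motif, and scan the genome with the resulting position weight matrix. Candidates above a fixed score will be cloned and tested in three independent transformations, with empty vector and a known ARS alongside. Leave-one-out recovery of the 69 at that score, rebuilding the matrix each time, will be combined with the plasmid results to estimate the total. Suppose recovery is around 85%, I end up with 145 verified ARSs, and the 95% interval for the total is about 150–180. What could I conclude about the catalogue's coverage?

The estimate depends on whether recovery among your 69 ARSs represents recovery among those still undiscovered. A weight matrix simplifies real origins, so it is natural to wonder whether it misses atypical ones and makes the catalogue look too complete. For that to bias the total, however, atypical ARSs would also have to be underrepresented among the 69. Those came from a random functional screen that took no account of the motif, so unusual ARSs should appear in roughly their true proportion. Because each is scored with a matrix built without it, poor matches count as failures. They are the 15% you don't recover, and your estimate already corrects for them. False predictions are removed by the plasmid tests.

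As a rough check, if the scan added 76 verified ARSs at 85% sensitivity, there were about 89 to find beyond the original 69. That gives a total near 158, with around 13 still missing, which fits your interval. Dividing 145 by the interval's limits of 180 and 150 gives 81% and 97%.

You could conclude that the catalogue contains roughly 90% of the ARSs in non-repetitive intergenic DNA that function in your plasmid assay, with a 95% interval of about 81–97%. It is largely complete, with approximately 5–35 left to find.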